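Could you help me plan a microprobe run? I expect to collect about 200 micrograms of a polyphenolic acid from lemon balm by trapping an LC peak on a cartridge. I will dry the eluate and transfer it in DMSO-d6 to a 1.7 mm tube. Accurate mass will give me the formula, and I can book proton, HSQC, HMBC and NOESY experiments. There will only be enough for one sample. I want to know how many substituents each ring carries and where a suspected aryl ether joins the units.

Reserve time for a second proton spectrum before starting the long experiments. Reading substitution straight from the first one can give a ring too many substituents. In DMSO-d6, salvianolic acid O shows no signal for an aromatic proton or an oxymethine proton flanking its ether, presumably because they are broadened into the baseline. A little D2O reveals both as broad singlets. Your compound could behave differently, so let its hydrogen count guide you.

1. Subtract the OH and COOH hydrogens from the molecular formula to get the expected C–H count. If your candidate structures differ in hydroxyl number, calculate it for each.

2. Acquire the proton spectrum and add up the carbon-bound integrals against a clean one-proton signal. Regard that sum as a minimum.

3. If it is too small, add D2O directly to the same tube. The usual amount is a few microlitres, and with your small volume I would stay at the low end. Mix, check the shims, and repeat with the same acquisition settings. This is the step that matters most, and it needs no second sample.

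4. Overlay the traces. OH signals will fade, but concentrate on what appears. Include broad arrivals in the new count, even if they lack the splitting you expected.

5. Record HSQC and HMBC at room temperature and read the carbon shifts from their cross-peaks. A direct carbon spectrum can miss the recovered sites even after their protons return. For stubborn gaps you can try 328 K, though I can't promise any advantage.

6. Once the count is complete, join the units by HMBC and place the ether by NOESY, paying particular attention to any recovered protons.

If your first count matches, go straight to the two-dimensional work. Otherwise, hold that queue until you have added D2O and recounted.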